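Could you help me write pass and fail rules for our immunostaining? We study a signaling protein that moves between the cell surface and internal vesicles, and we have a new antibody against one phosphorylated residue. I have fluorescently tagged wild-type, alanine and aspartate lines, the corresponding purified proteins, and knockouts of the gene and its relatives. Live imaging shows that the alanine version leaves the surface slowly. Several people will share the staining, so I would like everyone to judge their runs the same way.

Do not require untreated wild type to stain and both mutants to be blank. The tag shows total protein, but the phosphorylated fraction may exist only briefly, away from the bright surface. An aspartate mimic, if recognized, carries an epitope that phosphatases cannot remove, so it can stain where wild type does not.

1. Blot phosphorylated wild-type, phosphatase-treated, alanine and aspartate proteins together. If the mimic is recognized while the dephosphorylated and alanine forms are weak or blank, try it as a positive control for detection. Many antibodies ignore mimics, and a recombinant band does not predict cellular staining.
2. Predict where the phosphorylated protein resides. Your alanine variant's slow departure suggests looking inside the cell.
3. Stain wild type with and without a treatment that traps that pool. This is the key comparison. If trafficking is sensitive to brefeldin A, try 10 µM for 30 minutes. Measure intensity and colocalization with the tag separately for surface and interior.
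4. Give the same treatment to the alanine line and a knockout that also lacks relatives sharing the epitope. Verify the alanine line in your samples, since endogenous relatives may contribute signal.
5. Compare mimic and wild type wherever wild type is unstained. Mimic staining there argues against failed antibody penetration.
6. Set thresholds from these controls across independent runs.

Once validated, pass a run when mimic staining follows its tag, treated wild type gains tag-associated internal signal, and treated negatives show no comparable gain. Fail it when established positives fail or negatives reproduce the positive pattern. An unstained surface in untreated wild type is no reason to fail it.

The evidence for this approach comes from one antibody and overexpressed protein, so let your own controls decide. Treatment might induce phosphorylation and epitopes can be masked, so internal staining alone cannot prove that phosphorylation causes release.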